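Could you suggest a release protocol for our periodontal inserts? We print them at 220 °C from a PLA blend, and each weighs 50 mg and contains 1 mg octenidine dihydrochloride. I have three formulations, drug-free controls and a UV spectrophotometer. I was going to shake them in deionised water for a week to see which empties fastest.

Start with 2 wt% Tween 20. Your printing temperature can make octenidine poorly water-soluble without inactivating it, so all three formulations might appear to release almost nothing in water.

Heat some drug as you did the inserts, then measure its solubility, S, in the Tween solution at 37 °C. Give each insert 20 mL or 3 × 1 mg / S, whichever is larger, with S in mg/mL. Calibrate in that solution.

Evidence is sparse, so run water too. Include simulated oral fluid, since surfactant probably overestimates delivery in the mouth.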